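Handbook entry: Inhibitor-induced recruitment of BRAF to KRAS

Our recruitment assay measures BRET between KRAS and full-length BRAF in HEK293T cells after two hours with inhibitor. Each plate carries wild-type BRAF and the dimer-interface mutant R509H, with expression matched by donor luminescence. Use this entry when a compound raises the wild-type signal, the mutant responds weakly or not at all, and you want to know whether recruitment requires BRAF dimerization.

1. Measure binding of every compound to both purified kinase domains. This step matters most, because a mutant that binds less drug can look dimer dependent even at matched expression. Although R509H lies outside the pocket, expect type I inhibitors to bind roughly four- to sevenfold more weakly, while type II binding may be spared. Titrate compound against a fluorescent ATP-site tracer by time-resolved FRET, using a europium anti-tag antibody.

2. Determine the tracer Kd for each protein, since it can change too. Calculate Ki = IC50 / (1 + [tracer]/tracer Kd). Keep protein well below the IC50, because depletion conceals affinity differences.

3. Run kinase-domain dimerization BRET on both proteins across the recruitment doses. Some compounds, notably type II inhibitors, still dimerize R509H.

4. Calculate mutant-to-wild-type ratios for Ki, dimerization EC50 and recruitment EC50, and compare unnormalized amplitudes. Extend the doses wherever binding is weaker, because a right-shifted curve can look flat.

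5. Interpret each compound separately. Weaker binding confounds a lost response, and persistent dimers make a retained response inconclusive. With binding preserved and dimers eliminated, loss supports dependence and retention supports independence. A cellular shift far beyond the binding shift is only suggestive until you confirm comparable occupancy in cells.

6. Seek evidence that does not rely on R509H. Test whether dimer-enhancing E586K raises recruitment without drug, and correlate dimerization and recruitment potencies across compounds. These checks can support a contribution but cannot prove necessity.

7. If no mutant passes both the binding and dimerization controls, report the responses and call the requirement unresolved. Never correct your curves with the range in step 1. It rests on few inhibitors and an engineered, isolated domain, so you need your own measurements.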